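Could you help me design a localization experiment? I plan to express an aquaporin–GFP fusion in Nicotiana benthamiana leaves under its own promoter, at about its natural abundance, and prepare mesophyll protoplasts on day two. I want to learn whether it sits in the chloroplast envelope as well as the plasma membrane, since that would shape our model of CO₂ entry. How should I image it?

Most people would worry about overexpression sending the protein astray, but your near-natural abundance makes that unlikely.

What concerns me is that you'll be seeking a label against a strongly coloured structure. When a specimen absorbs or emits where the label is measured, its contribution gets booked to the label. Bacteria in tinted wood hydrolysate illustrate this: they can pale the medium as they multiply, and optical density reports the lost colour as reduced growth.

Your chloroplasts push the other way, by adding light. You could end up building a route for CO₂ on a location that the protein never occupies.

Under the usual 488 nm excitation and 500–535 nm detection, their autofluorescence can look just like a labelled envelope. Don't be reassured by a crisp ring, or by chlorophyll being a red emitter. Include leaves without GFP, prepared and imaged identically, and book a lifetime microscope. Compare the ring with your labelled plasma membrane, typically 2–3 ns, and with the usually shorter-lived signal inside chloroplasts. Spectral unmixing with GFP and unlabelled chloroplast references is the fallback. If the ring is GFP, go on to markers or immunogold to identify the membrane. Until then, report just the unambiguous location and call any ring possible autofluorescence.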